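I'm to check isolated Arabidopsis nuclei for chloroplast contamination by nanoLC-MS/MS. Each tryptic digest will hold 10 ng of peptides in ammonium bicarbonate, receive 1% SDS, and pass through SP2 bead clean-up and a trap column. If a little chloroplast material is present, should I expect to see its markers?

I'm seeking faint signals downstream of a plentiful additive. Residues from preparation tend to dampen detection, and weak positives disappear first. I remember that the enzyme used to open hairpin sequencing adapters largely stalls in an unpurified ligation, probably inhibited by something left there. My probable residue is SDS, so I could well miss the markers and certify dirty nuclei as pure.

How much SDS is acceptable depends on peptide input. Even 5% is workable at 250 ng, but at my 10 ng, 1% wipes out roughly three quarters of identifications. Mixed-length polyethylene glycol at 0.01–0.1% can more than compensate for clean-up losses. I'll use that in place of SDS, putting 0.75 µL of 2% stock into 14.25 µL of digest before adding beads.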